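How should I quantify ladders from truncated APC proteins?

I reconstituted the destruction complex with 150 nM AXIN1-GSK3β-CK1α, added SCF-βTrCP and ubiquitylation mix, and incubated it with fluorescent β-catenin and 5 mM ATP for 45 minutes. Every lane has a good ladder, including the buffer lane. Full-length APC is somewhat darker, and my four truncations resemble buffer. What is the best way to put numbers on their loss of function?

Ladders like these arise because AXIN1 and its kinases, at full speed, phosphorylate much of the β-catenin without APC. Little room remains for stimulation, so a half-active truncation can pass for a dead one. Rerun the experiment with phosphorylation slowed before scoring anything.

Add the GSK3 inhibitor CHIR-99021 to every comparison tube, buffer included, ahead of the ATP. Try 5 µM and stop at 30 minutes. That may sound like a negative control, but against 5 mM ATP the block is partial and falls hardest on reactions lacking APC. Full-length protein can then stand about sixfold above baseline.

The best dose is not firmly established, so first test 0 to 20 µM with matched DMSO on full-length APC and buffer. Keep the condition with the largest ratio that leaves a measurable baseline and unused substrate.

In the β-catenin channel, let f be the share of lane signal above the di-ubiquitylated band. Report [f(truncation) − f(buffer)]/[f(full length) − f(buffer)] from three independent runs. Kinase-dead GSK3β makes a proper negative control.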